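Dear student,

A rare mistake, given enough ordinary cases to work on, can outnumber the real exceptions. People genotyping single nuclei can find mutants even in lineages that should have none, possibly because copying artefacts and misread barcodes create false molecules. Bulk DNA tells them how many mutants are plausible.

Malaria geneticists face similar arithmetic. Disruption sometimes fails even for dispensable genes, so calling every failure essential swells the list. They need the failure rate among known dispensable genes. In each case, the count means little without an outside yardstick. Now to your plan.

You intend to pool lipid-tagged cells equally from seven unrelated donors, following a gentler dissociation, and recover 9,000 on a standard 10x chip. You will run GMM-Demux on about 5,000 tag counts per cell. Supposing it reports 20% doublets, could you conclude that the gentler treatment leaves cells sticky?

That total would also be a tally of exceptions with no measured error rate, and errors among the majority could supply most of it. Your singlets are the normal nuclei, and a stray tag is the false mutant molecule. You might abandon a good dissociation for nothing.

GMM-Demux and HTODemux can mislabel more singlets as depth rises beyond an optimum, probably through low-level contamination, though the evidence is slim. Your loading predicts 7.2% doublets, or about 6% between donors. Genotypes offer another yardstick: real mixed doublets should contain two.

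Downsample the tag reads to several levels between 0.1% and 50%, three times each. At each level and full depth, run GMM-Demux beside demux_tags or deMULTIplex2, which I prefer above roughly 100 counts. Doublets climbing past 6% with depth would implicate the caller. After switching, make sure doublets aren't implausibly scarce or unassigned cells abundant, because hashSolo and relaxed hashedDrops can hide doublets, and default hashedDrops can strand good cells.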